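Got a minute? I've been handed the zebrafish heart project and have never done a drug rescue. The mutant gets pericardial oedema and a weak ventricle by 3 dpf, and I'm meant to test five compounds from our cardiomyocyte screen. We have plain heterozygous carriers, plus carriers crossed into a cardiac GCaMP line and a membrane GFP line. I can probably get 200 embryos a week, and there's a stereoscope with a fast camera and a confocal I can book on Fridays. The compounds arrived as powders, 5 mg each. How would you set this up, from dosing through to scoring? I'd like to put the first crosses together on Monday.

Cross the plain carriers on Monday and score on the stereoscope, saving the reporter lines for hits. Assuming the mutation is recessive, 200 embryos gives about 50 mutants, enough for vehicle and two compounds a week. Use the first week to find tolerated doses and practise scoring.

Make 10 mM stocks in DMSO (1.25 ml for 5 mg at a molecular weight of 400) and freeze small aliquots in the dark. Try 1, 10 and 30 µM, adjusting for potency in your screen, with ten embryos per dose and 0.3% DMSO throughout, including controls. Watch for precipitate, death and oedema well above the expected quarter, then take forward the highest harmless dose.

Monday's pairs will lay on Tuesday, making Friday 3 dpf, which suits your confocal slot. Dechorionate and dose at 24 hpf, with ten embryos per well in 2 to 3 ml of E3 in 12-well plates. Keep them at 28.5 °C and refresh the drug daily. For rescue runs, use about 65 embryos per group, splitting each clutch across all groups.

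At 3 dpf, mount them laterally in 3% methylcellulose and film ten seconds at 100 frames per second or more. Keep temperature steady and avoid or standardise tricaine, since both affect the heart. Working blind, measure ventricular fractional area change as your main readout, plus heart rate and pericardial area. Then genotype every embryo individually, because a rescued mutant looks like a sibling. Get that PCR working in week one.

Compare treated mutants with vehicle mutants, using siblings to show what full rescue looks like. Repeat hits in three independent clutches with a dose series, and look for better contraction, as oedema can improve on its own. Then use membrane GFP for chamber and cell shape, and GCaMP for calcium handling. If nothing works, start dosing earlier or extend to 4 dpf, remembering that poor uptake can also give a negative.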